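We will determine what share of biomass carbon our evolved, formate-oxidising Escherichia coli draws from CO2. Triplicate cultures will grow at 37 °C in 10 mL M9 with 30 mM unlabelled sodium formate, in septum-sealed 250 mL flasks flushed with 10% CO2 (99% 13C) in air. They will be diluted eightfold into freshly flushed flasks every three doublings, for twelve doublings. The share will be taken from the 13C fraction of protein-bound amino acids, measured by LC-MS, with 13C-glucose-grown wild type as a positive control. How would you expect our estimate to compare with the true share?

Let's put the two carbon pools side by side. We have about 240 mL of headspace at 10% CO2, which is roughly 0.95 mmol of labelled carbon. Our 10 mL of 30 mM formate holds 0.30 mmol of unlabelled carbon. The cells get their energy by oxidising that formate to CO2, and in a sealed flask it joins the pool they fix from.

If they use all the formate, the pool falls from 99% 13C to about 0.95 × 0.99 / 1.25, or 75%. Fixation removes too little carbon to change that much. Biomass is made throughout the decline, so we average over it and get roughly 86%. If they use only half the formate before transfer, we get about 92%. Because the unlabelled CO2 arises inside the cells, incomplete exchange with the headspace could push both figures lower.

Does reflushing rescue us? It resets the gas, but seven-eighths of the final biomass is made in the last flask, during the same decline, so each passage repeats the bias. The twelve doublings do deal with our original unlabelled biomass, leaving a negligible one part in 4,096. Our glucose control shows that the LC-MS can read high labelling, but it says nothing about the enrichment of the CO2 being fixed.

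So we should expect our estimate to be too low, by roughly a tenth to a seventh of the true share if most of the formate is consumed. A strain taking all its carbon from CO2 would read around 85 to 90%, and we might wrongly credit the remainder to direct formate assimilation or contaminants. We can fix this by measuring the CO2 enrichment during growth and correcting for it, or reduce it by continuous gassing with labelled CO2. A parallel culture with both formate and CO2 labelled should approach 99% if nothing else supplies carbon, although it cannot by itself separate those two sources.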